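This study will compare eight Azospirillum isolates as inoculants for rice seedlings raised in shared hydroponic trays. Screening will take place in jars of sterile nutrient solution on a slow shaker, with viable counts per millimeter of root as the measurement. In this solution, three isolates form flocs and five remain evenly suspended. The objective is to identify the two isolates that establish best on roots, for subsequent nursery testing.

**Rationale.** Flocculating isolates may carry much of their root population in loose biofilm. Washed-root counts would understate them, especially if washing continued until no flocs remained. We will therefore analyze two outcomes, direct colonization and colonization of a neighboring plant.

**Sampling.** Each isolate will have at least six comparable seedlings per outcome, with additional plants for photography. After 48 hours of colonization, all will receive exactly two slow dips in fresh solution. The additional plants will be photographed in the jar and again after dipping, and visible loss will be classed as slight or heavy before counts are examined.

Roots for the direct outcome will be harvested immediately. For the neighbor outcome, each intact donor will join a tagged sterile seedling in fresh solution as the only source of bacteria. The tagged root will be dipped and harvested after 48 hours at about 90 rpm.

**Quantification.** Measured roots will be sonicated in 1 mL of saline until counts plateau, checked microscopically for aggregates and chains, and dilution plated. We will compute CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

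**Decision rule.** Mean log CFU/mm will be ranked separately for each outcome. Agreement will settle the selection. Disagreement accompanied by heavy visible loss will give the neighbor outcome priority, with direct counts reported as minimum estimates. If losses are slight, direct counts may stand. Finalists that can be labeled will each be competed one-to-one against the same reference.

**Limitations.** The approach rests on hydroponic derivatives of a single Bacillus strain, so our images must establish its relevance to Azospirillum. No numerical correction for loss will be applied. The neighbor outcome reflects donor load, dispersal, attachment and growth together, and is also reduced by rinsing. Soil persistence and plant benefit will require pot tests.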